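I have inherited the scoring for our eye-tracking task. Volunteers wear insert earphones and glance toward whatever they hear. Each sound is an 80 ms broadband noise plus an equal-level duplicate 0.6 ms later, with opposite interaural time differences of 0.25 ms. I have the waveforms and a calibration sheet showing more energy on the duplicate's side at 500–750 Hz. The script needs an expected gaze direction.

I should enter the leading side, after checking level differences across the entire spectrum. My sheet covers just one cancellation notch, near 590 Hz, and the other ear has one near 1,430 Hz. Such alternating advantages seem to pull very little. I would expect glances toward the duplicate if they all agreed, as at a 0.25 ms delay matching the interaural difference. Nor should I dismiss the overlap because its average phase is neutral. Momentary timing favors the lead during within-band envelope rises, which hearing may emphasize. I will confirm the direction with some practice trials.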